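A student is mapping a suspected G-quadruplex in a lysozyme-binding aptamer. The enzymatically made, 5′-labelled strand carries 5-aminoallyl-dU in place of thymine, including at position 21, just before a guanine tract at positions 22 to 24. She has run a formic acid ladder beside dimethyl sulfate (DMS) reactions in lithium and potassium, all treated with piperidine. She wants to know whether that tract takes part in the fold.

**1. Which residues should she expect to give bands?**

She should expect A, G and aminoallyl-dU in the ladder, and G and aminoallyl-dU with DMS. Unlike thymine, the modified residue is cleaved in both reactions. She should list all these positions and match them to the gel, starting from a recognisable cluster.

**2. What happens if she calls every DMS band a guanine?**

The 20-nucleotide fragment from position 21 gets assigned to guanine 22, assuming no earlier slips. Each further modified residue moves the assignments another guanine toward the 3′ end. If band 21 persists in potassium, a fully protected tract could look partly exposed. She should calculate 1 − (potassium intensity / lithium intensity) only at true guanines, after background subtraction and normalisation to total lane signal.

**3. How can she confirm a doubtful assignment?**

She can footprint the same sequence made with thymine, where band 21 should be missing from the pattern. This is useful because the evidence for the extra cleavage is thin. A blank piperidine-only lane would not rule it out.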